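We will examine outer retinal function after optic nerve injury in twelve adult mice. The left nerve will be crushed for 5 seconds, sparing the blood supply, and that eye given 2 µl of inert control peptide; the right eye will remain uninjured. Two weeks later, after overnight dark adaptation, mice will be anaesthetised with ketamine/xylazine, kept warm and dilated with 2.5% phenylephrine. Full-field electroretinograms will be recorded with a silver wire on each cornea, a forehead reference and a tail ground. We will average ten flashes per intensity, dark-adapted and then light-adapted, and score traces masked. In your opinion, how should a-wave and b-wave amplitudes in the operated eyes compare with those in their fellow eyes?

The signal begins with light passing through the pupil and lens to the photoreceptors. Their response produces the a-wave, and transmission to ON bipolar cells produces most of the b-wave. The resulting current crosses the eye and is measured between cornea and forehead. None of this requires the optic nerve. By two weeks, crush will have killed most ganglion cells, but these lie downstream and contribute mainly to the scotopic threshold response, the pattern electroretinogram and, modestly, the photopic negative response.

Light could be lost at the entrance. Phenylephrine alone leaves the pupillary sphincter active, so dilation may be incomplete, and surgery can alter pupil behaviour. However, dark-adapted pupils are already wide, both waves arise before a flash can constrict them, and bright-flash amplitudes change little with modest differences in illumination. Any effect should be small and mostly confined to light-adapted recordings, where a check of pupil diameters would reveal it.

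The generating cells could also be lost. Interrupted retinal circulation would preferentially reduce the b-wave, but the blood supply is spared. The 2 µl injection is large for a mouse eye and briefly raises pressure, yet the fluid and pressure should have settled long before recording. Lasting loss would require something like detachment or lens injury, which should affect only an occasional eye and be visible on examination.

Finally, current can be shunted through tears or poor wire contact. This adds scatter but should not favour either side with symmetrical placement, while anaesthesia, temperature and the reference are shared.

Operated eyes should therefore show a-wave and b-wave amplitudes essentially equal to those of their fellow eyes, both dark-adapted and light-adapted, with paired ratios near one despite extensive ganglion cell loss. A marked reduction would suggest ischaemia or injection damage.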